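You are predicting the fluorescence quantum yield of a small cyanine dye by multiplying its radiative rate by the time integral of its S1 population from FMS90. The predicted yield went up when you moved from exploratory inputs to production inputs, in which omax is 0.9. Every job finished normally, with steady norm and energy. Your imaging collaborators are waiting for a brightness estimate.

**The likely cause is missing spawns.** FMS90 accepts a child only if its absolute overlap with the parent exceeds omax at spawning and its overlaps with existing functions are under omax after back-propagation. Thus 0.9, like 0.1, can obstruct decay and inflate the integral while conservation checks pass.

**To fix it, recalculate the yield at 0.5.** Verify this empirical choice at 0.4 and 0.6 with unchanged initial conditions, and trace any disagreement to the test that is refusing spawns. Leave the 0.9 yield out of both the estimate and its error bar.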